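A pale bacterial mutant on Congo red agar looks short of the polysaccharide that the dye stains. But I read that the dye can inhibit mutants with weak envelopes, leaving less material to colour, while the parent thrives on the same plate. So an identical assay can burden two groups unequally.

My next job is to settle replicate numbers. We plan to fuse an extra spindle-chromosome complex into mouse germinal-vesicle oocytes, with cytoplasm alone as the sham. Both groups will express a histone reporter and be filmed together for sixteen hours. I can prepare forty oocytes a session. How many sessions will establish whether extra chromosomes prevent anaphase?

My assay also acts on living cells, one set already altered, and altered cells may succumb to what controls tolerate. Filming is my dye, and the recipients are my mutant. Their arrest has been reported only under imaging, on thin evidence and with no established mechanism. I could overstate the defect, and more sessions would only make me surer of the wrong number.

Filming the shams identically won't exclude this, so I need replicates of four groups. I'll split each batch into recipients and shams, filmed and unfilmed, ten apiece, all injected with reporter. I'll score polar bodies at one time and confirm segregation on spreads. Then I'll compare the sham-minus-recipient deficit with and without filming. The standard error of that difference is roughly the square root of the four p(1−p)/n terms summed, with p the proportion dividing and n the group size. Ten sessions would bring it to about ten percentage points at worst, so I'll budget at least that many, each with its unfilmed groups.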